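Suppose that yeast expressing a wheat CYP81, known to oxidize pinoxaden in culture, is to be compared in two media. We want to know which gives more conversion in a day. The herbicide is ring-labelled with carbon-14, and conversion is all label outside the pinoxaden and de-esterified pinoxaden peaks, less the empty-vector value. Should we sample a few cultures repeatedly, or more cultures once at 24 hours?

A single late sample leaves the first product among living cells for hours. Such a product can react again, so that its abundance understates how much was made. Here it is a benzylic alcohol, and in day-long pinoxaden cultures one should expect the carboxylic acid in its place. That might seem to favour repeated sampling.

For further oxidation to distort the comparison, however, it must remove material from what is counted. Alcohol, aldehyde and acid all keep the labelled ring, and all enter the same total. A molecule counts once, however far it travels, and early samples would describe a route that nobody has asked about.

Choose the single endpoint. Spend the effort on independent cultures, with empty-vector controls in each medium, and compare the fractions converted at 24 hours.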